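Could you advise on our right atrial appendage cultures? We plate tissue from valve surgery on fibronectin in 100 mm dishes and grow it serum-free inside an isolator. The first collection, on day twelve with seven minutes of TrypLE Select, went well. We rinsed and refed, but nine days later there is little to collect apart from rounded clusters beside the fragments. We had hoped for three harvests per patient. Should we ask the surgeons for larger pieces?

Try restoring the surface first. Those clusters suggest that cells still emerge but cannot spread. TrypLE probably stripped the fibronectin, which rinsing and serum-free feeding would not repair. Cover each dish, tissue included, with 5 mL of 10 µg/mL fibronectin in saline for 30 minutes at 37°C, then change to complete medium. From now on, do this after every collection, once the enzyme is rinsed away. The evidence is sparse, so leave some matched dishes untreated and compare spreading and viable cells per milligram before counting on three harvests.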